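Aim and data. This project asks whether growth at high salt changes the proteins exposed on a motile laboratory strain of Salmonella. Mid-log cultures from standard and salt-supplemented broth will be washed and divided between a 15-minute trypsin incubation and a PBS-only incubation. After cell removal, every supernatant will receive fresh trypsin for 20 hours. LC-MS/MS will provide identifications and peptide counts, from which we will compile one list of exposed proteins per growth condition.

Classification will precede any comparison. Each identification will be annotated as surface-anchored, secreted or cytoplasmic, and only anchored proteins will be eligible for the primary lists.

We will not define exposure by subtraction alone, because the PBS incubation may not represent the secreted background under trypsin. The enzyme can alter release or recovery of soluble exported proteins. We therefore anticipate FlgM with flagellin in treated samples and little or none in controls, despite identical final digestion. Such secreted hits will be tabulated under protease-dependent recovery. A difference in FlgM between broths will not count as surface remodelling.

Lysis will be scored for every culture and treatment using ribosomal proteins and elongation factor Tu. Secreted hits that track these markers will be flagged as possible leakage.

Because prior evidence is sparse and the mechanism unknown, we will report detection in each biological replicate, keeping repeat injections distinct. Presence or absence will not be converted into fold changes. Non-detection will be interpreted neither as zero secretion nor as burial of a domain.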